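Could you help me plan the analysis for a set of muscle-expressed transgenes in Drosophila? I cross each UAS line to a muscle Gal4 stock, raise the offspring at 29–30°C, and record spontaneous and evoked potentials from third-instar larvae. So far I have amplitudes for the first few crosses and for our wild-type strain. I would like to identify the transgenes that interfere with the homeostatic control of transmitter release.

Your most important addition is the driver crossed to wild type. At around 30°C, such larvae can have minis roughly a third smaller than normal and release about half again as many quanta. Their evoked potentials look ordinary, so the shift is easy to miss. With only wild type for reference, you would attribute it to every transgene.

First, raise wild type, heterozygous driver, transgene-only and experimental larvae side by side. Use 25°C if expression is adequate, but keep the driver control, since an offset can persist there.

Second, compute each junction's quantal content as its mean evoked amplitude divided by its mean miniature amplitude. Establish how far the driver sits from wild type before looking at any candidate.

Third, judge candidates against the driver. Use transgene-only versus wild type to detect leak or insertion effects. Do not insist that a hit differ from the driverless groups too, because a junction that loses compensation may land exactly on their quantal content.

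Fourth, express quantal size as a ratio m and quantal content as a ratio q, both relative to the driver. For reduced m, complete compensation gives q ≈ 1/m and a preserved evoked potential. A q between 1 and 1/m is partial, and q ≤ 1 shows no further compensation. Unchanged minis with reduced q could reflect weaker basal release or loss of the compensation the driver had induced.

Fifth, retest every apparent failure at 25°C and verify expression, as Gal4 is weaker there. Junctions with impaired receptors can compensate well when reared cool yet poorly or not at all near 30°C. Include a known receptor impairment of similar severity to show that compensation works in your conditions, and measure input resistance and bouton number.

This guidance has a narrow evidence base, so determine the offset and temperature limit in your stocks.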